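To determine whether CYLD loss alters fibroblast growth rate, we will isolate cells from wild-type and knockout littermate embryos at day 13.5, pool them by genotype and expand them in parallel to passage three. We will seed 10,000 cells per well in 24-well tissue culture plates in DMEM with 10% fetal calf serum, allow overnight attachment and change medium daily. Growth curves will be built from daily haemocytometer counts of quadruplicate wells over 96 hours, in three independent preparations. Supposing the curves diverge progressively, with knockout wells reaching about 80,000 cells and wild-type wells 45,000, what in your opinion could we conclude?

Taking the seeded number as the starting point, knockout cells increase eightfold, or three doublings, while wild-type cells increase 4.5-fold, or about 2.2 doublings. Over 96 hours, this corresponds to rough doubling times of 32 and 44 hours, both reasonable for early-passage embryonic fibroblasts.

Unequal attachment could produce different final counts, but it would have to be nearly 1.8-fold to explain this gap. It would also be evident at the first count and leave a constant ratio thereafter. A ratio that widens over time, giving different slopes on a logarithmic plot, excludes it as the main cause.

Crowding could matter late, since 80,000 cells in about 1.9 cm² may be approaching confluence. However, this would tend to restrain the denser knockout wells and understate the difference. A difference purely in saturation density would appear as matching early slopes followed by a wild-type plateau, rather than steady divergence.

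Provided the pattern holds across the three preparations, the conclusion is that CYLD loss increases the net growth rate of primary embryonic fibroblasts under these conditions, by roughly 40% in doublings per day, yielding about 1.8 times as many cells at four days. This is consistent with CYLD normally restraining growth. Counts alone do not distinguish faster cycling from less death or senescence, so EdU incorporation and a cell death assay would be the next steps towards a mechanism.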